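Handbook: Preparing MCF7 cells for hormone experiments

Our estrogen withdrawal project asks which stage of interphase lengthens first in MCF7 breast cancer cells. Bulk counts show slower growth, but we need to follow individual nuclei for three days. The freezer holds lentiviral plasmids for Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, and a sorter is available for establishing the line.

1. Before making virus, excise H1-Maroon1 with EcoRI after confirming the sites, then religate and sequence. Interphase staging needs only the other reporters, and keeping this fusion can impair growth in stably transduced U2OS cells.
2. When sorting, take G1 cells with low Geminin, moderate SLBP and modest Cdt1. Those brightest for both Cdt1 and SLBP have often stopped cycling, which could mimic a withdrawal response.
3. Compare doubling times with parental MCF7. Harm from the histone is unproven in MCF7, so anyone retaining it should also test a line without it.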